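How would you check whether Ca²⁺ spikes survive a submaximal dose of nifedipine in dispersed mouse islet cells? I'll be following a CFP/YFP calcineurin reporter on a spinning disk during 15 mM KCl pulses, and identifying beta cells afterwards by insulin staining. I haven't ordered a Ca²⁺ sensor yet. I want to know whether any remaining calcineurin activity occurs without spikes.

Mixed cell types would worry most people, but your staining sorts those out. I'd focus on the fact that you're deliberately turning down the signal you need to detect. Partial block can look complete if the remainder lies below a sensor's useful range. With a low-affinity red indicator, you might credit calcineurin with spike-independent activity that it doesn't have.

RCaMP can miss persisting spikes in KCl-pulsed MIN6 cells under H89, probably for this reason. Your cells and drug differ, so treat that as grounds for a check.

Order both RCaMP and YC-Nano50, whose Kd is about 50 nM. Image RCaMP with the reporter, and both indicators together in reporter-free sister dishes, because YC-Nano50 is also cyan and yellow. Run matching pulses with and without nifedipine, maintained through the washes. Require both indicators to follow untreated pulses, then score spikes from YC-Nano50 against buffer-only exchanges. Should both go flat, confirm that YC-Nano50 has room to rise from rest before reporting no detectable spikes.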